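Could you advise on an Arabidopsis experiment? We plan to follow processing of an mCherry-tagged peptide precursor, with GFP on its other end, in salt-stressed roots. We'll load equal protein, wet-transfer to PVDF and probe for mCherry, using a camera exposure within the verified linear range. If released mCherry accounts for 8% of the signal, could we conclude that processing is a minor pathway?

Saturation is the usual objection, and your linear exposure disposes of it.

However, linearity holds for each band separately, whereas your conclusion compares a small product with a larger precursor. Two species can each respond linearly with very different slopes, and the one with the shallower slope gets undercounted. If that is your released tag, you could dismiss a route that handles much of the precursor.

With mCherry–YFP reporters transferred semi-dry to nitrocellulose, the mCherry blot can give cleavage values five to nine times lower than the other half's blot. Poor transfer is only a guess at the reason, so for your plants and membrane this is a suspicion to test.

Probe the same extracts with anti-GFP and calculate processing independently. Then run the extracts on a gel without boiling and scan mCherry fluorescence directly, which avoids transfer. If both give much larger fractions, distrust the 8%. Meanwhile, call it a share of signal that may greatly understate processing.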